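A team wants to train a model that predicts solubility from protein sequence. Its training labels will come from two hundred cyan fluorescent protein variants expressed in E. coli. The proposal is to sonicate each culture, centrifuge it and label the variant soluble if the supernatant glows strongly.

**What could the model learn wrongly?**
It could learn to favor poorly soluble variants. Bright proteins can be largely insoluble, and bench experience is that sonication can make them appear soluble.

**Will that happen here?**
Results vary by lab, so check. Split several cultures, including a soluble control, between sonication and B-PER detergent, spin identically and compare extracted fractions.

**How should labels be assigned?**
Default to B-PER without sonication, dividing background-corrected supernatant fluorescence by that of supernatant plus equal-volume pellet. Treat labels as provisional, and confirm the top variants by size-exclusion chromatography.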